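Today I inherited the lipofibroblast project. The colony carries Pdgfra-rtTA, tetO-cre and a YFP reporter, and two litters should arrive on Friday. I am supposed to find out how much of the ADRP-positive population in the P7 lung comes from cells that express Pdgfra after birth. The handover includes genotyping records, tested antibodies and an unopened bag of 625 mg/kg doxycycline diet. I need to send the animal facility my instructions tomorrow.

Most people would put the diet in the hopper on Friday and leave it there. But only the mother will eat it, and her milk probably won't deliver enough drug. Giving her an injection relies on the same route. If I then found few yellow lipofibroblasts, I couldn't tell a minor contribution from failed induction.

So I need to dose the pups myself. At P0, each gets one intraperitoneal injection of doxycycline at 100 mg/kg. With a sterile 10 mg/mL saline stock, I will draw 13 µL for a 1.3 g pup, use a 30-gauge needle and note any leaks. The mother starts the medicated diet that day, no earlier, and stays on it through P7. My label will represent that whole week.

I have no firm figure for how much injection helps, so the first litter has to show that it worked. I will count YFP among PDGFRα-positive cells, alongside genotype-matched undosed pups. A plausible mix of fates among the yellow cells won't reassure me, since sparse labeling could produce that too.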